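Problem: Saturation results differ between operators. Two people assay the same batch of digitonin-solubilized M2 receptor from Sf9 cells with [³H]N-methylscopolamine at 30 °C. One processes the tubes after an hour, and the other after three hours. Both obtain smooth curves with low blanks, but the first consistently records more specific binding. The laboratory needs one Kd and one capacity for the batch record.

Likely cause: Both readings precede equilibrium. Binding overshoots near 20 minutes and then subsides, apparently through a slow shift toward lower affinity. Even five half-lives of single-exponential dissociation cannot guarantee that this has finished.

Remedy: Have both operators incubate for about 15 hours. Verify at low, intermediate, and high radioligand concentrations that specific counts match at 9, 15, and 21 hours. Suspect inactivation if they keep dropping. If they hold above zero, record the 15-hour parameters. Choosing the earlier, larger signal exaggerates affinity, capacity, or both.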